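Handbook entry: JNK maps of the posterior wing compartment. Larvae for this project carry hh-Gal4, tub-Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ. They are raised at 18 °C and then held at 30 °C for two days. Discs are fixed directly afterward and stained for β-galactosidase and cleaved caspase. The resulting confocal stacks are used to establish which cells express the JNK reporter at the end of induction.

1. Check whether the induced cells can finish dying. Long hid pulses can mislead because cells far into apoptosis lose puc-lacZ, making survivors seem the only responders. Such experiments need about 6 h of induction and 6 h of recovery. These larvae express p35, which blocks death, and undead cells retain the reporter.
2. Keep the two-day induction and fix directly. The reporter lags by hours, so it has had ample time to accumulate without a recovery period.
3. Image identically shifted discs expressing p35 without hid at the same settings. They establish the normal puc-lacZ pattern, which must not be counted as induction.
4. Outline the compartment using GFP. Caspase staining does not define the driver domain, and undead cells can stain without being on their way to clearance.
5. Score the reporter inside and outside that outline, and report the map as observed. Label within the compartment may reflect a cell's own Hid, so it does not by itself demonstrate signaling between cells.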